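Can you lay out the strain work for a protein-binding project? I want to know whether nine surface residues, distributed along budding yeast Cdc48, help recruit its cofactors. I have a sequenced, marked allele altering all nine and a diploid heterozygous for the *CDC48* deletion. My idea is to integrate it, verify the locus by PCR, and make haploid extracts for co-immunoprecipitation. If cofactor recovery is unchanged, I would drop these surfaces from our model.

Make a full allele sequence from each final haploid the requirement for preparing its extract. With another essential budding yeast gene, *CDC24*, a multisite fragment can replace the deletion marker and pass PCR, yet produce haploids that are wild type at one or both of the two sites nearest the 5′ end. This is known for one fragment design, and whether it extends to *CDC48* isn't established. An unnoticed wild-type residue, however, could make you discard a surface you never altered.

1. Transform the diploid with the marked fragment, and check marker exchange and locus PCR. These tell you where the marker went, so record the allele as unconfirmed.

2. Sporulate, dissect, and identify haploids carrying the integrated marker.

3. Prepare genomic DNA from every haploid you intend to use. Amplify the entire allele and sequence it with enough overlapping reads to cover it all. This is the decisive step, because your plasmid sequence verifies only the input.

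4. Compare the result with the construct at all nine positions. If all are present, the integrant is fine to use. A position that reads as wild type is untested in that strain, and its loss is not evidence that the residue is important.

5. If substitutions keep going missing, a workable alternative is the complete allele on a centromeric plasmid, which needs no integration. Transform the heterozygous deletion diploid, sporulate it, and recover haploids with both the deletion and the plasmid.

6. Sequence the allele from those haploids too, since this route hasn't been established to retain substitutions better. It also gives up the native locus and fixed copy number, so make a control with wild-type *CDC48* on the same vector.

7. Run the co-immunoprecipitations on confirmed mutants beside their matching control, and revise your model for the residues that the strains' sequences show were changed.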